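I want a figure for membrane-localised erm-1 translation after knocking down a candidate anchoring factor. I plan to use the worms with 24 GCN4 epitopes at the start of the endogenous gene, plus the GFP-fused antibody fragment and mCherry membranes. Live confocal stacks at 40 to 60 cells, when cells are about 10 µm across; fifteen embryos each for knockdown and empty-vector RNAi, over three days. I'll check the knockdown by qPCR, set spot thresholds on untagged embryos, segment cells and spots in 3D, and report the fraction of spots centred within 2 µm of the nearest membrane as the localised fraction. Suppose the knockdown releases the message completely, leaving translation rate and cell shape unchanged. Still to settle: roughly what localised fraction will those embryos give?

A released message still has to sit somewhere in a small cell, so the starting point is how much cytoplasm lies within the cutoff. In a sphere of radius 5 µm, only the central core of radius 3 µm is more than 2 µm from the membrane. That core holds (3/5)³, or 22%, of the volume, leaving 78% in the scored shell. Translating messages are also excluded from the nucleus. A central nucleus roughly 4 to 5 µm across removes 6 to 13% of the cell volume, all from the core, which raises the shell's share to about 83 to 89%. Flattened or polyhedral cells push it higher still.

This background does not cancel harmlessly against the empty-vector embryos. Both groups share the geometry, but the control cannot exceed 100%, so even perfect anchoring and complete release would differ by only about 10 to 15 percentage points. Neither qPCR nor the intensity threshold would reveal this compression.

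A second concern is that untagged embryos lack mature tagged ERM-1, which retains its epitopes and can bind the cortex independently of its message. Any such protein counted as translation spots would inflate the fraction further. Polysomes should be brighter than single proteins, and a puromycin-treated sample would show which spots depend on translation. However, geometry gives a high value even with perfect spot identification.

Fully released embryos should therefore give a localised fraction of roughly 0.85, plausibly 0.8 to 0.9, which could easily be misread as persistent anchoring. The figure should instead compare the measured spot-to-membrane distances with those of random points placed in each segmented cell, excluding the nucleus. A cutoff near 0.5 µm, where resolution permits, would lower the chance level to roughly 0.3, and complete release would appear as an observed-to-random ratio near one.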